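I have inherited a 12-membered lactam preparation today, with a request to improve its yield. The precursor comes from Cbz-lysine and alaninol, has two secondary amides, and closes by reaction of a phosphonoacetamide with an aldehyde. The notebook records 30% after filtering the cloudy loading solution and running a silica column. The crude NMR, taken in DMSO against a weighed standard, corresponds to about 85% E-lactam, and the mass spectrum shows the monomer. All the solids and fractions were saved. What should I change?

My first thought is the ring closure, since precursors with two secondary amides often cyclize poorly. When they do, the remedy is a temporary 2,4-dimethoxybenzyl group on the lysine ε-nitrogen. It has to stay off the amide beside the aldehyde, where it can block reaction, probably through its bulk.

But the crude assay says that this ring has already formed in good yield. The standard was weighed, so that figure measures an actual amount. Rebuilding the precursor would do nothing for material lost afterward. This is an ordinary recovery problem, and I need a mass balance.

I will start with the solid filtered from the cloudy loading solution, because a poorly soluble lactam could easily be sitting there. I will dissolve it in deuterated DMSO and assay it with the same standard, then do likewise for the side fractions and a more polar column flush. If the product is in the solid, I will purify by trituration or crystallization. If it stayed on the silica, I will change the eluent. The cyclization stays as written.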